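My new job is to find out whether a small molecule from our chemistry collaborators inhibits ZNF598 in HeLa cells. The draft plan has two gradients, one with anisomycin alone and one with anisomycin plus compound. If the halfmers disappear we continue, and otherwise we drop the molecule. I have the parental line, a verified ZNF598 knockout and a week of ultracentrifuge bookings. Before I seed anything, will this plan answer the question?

No, it could discard a real inhibitor. Human cells treated with anisomycin can show halfmers even without ZNF598. Those might hold stalled initiation complexes, but a trace cannot tell me where the extra 40S came from. I should look for suppression of the shift from polysomes into both 60S and 80S, which will cost more gradients.

1. I will set up parental, compound-treated and knockout cells for a time course in 500 nM anisomycin, each with a control lacking anisomycin.
2. I will layer lysates on 10–50% sucrose containing 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide, then spin for 3 hours at 36,000 rpm and 4°C in the SW-41Ti.
3. I will quantify polysomes, 80S and 60S, and calculate each change from its matched control (Δ). Halfmers get a separate table.
4. I will check which changes separate parent from knockout. I am looking for a smaller polysome fall and smaller 60S and 80S rises, though some response may remain. If the verdict rests on one signal, I will first confirm it in triplicate at a piloted time. If 80S does not discriminate, I will drop it. If nothing does, I will alter dose and timing or use a poly(A) stalling reporter.
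5. For a summary, I can try averaging 100 × (Δwild type − Δtest)/(Δwild type − Δknockout) over the useful signals. That number is unvalidated and may not track activity linearly.
6. I will give the compound to knockout cells too. An effect that vanishes there requires ZNF598, although it could act upstream on ribosome traffic.
7. If profiles differ before anisomycin, I will check elongation with a 2 µM harringtonine time course followed by 7.5 µg/ml puromycin for 15 minutes.

I will recommend continuing if the compound moves the discriminating signals toward the knockout and loses its effect in knockout cells, even if halfmers remain.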